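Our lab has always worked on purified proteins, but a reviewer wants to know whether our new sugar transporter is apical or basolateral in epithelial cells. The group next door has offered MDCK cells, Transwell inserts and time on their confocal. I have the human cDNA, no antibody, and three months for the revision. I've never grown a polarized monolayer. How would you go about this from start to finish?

I'd make stable MDCK pools expressing the GFP-tagged transporter and image them on filters against polarity markers. That takes about eight weeks.

Spend two weeks cloning N-terminal and C-terminal mEGFP fusions, since either tag could mask a sorting signal. Transfect subconfluent cells on plastic, then select for two weeks in G418, typically 500 to 800 µg/mL, alongside untransfected cells. Meanwhile, practice growing monolayers with your neighbors.

Seed about 250,000 cells per 12 mm insert, using clear polyester with 0.4 µm pores. Feed both chambers every other day for five to seven days without touching the membrane. Continuous ZO-1 rings and a resistance plateau indicate readiness. Around 100 ohm cm² is normal for MDCK II.

Rinse in PBS containing calcium and magnesium to preserve junctions, fix in 4% paraformaldehyde for 15 minutes, and permeabilize with 0.2% Triton. Stain for apical gp135 and basolateral E-cadherin with antibodies that recognize the dog proteins. Cut out the filters and mount them cells upward, with spacers to avoid squashing.

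Collect 63x stacks at 0.3 µm steps. Show XZ views and quantify about 30 modestly expressing cells in each of three experiments, because overexpression can cause missorting.

If both fusions agree, you have your answer. If they disagree or stick in the ER, use a small HA tag. For ambiguous images, add apical versus basolateral surface biotinylation.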